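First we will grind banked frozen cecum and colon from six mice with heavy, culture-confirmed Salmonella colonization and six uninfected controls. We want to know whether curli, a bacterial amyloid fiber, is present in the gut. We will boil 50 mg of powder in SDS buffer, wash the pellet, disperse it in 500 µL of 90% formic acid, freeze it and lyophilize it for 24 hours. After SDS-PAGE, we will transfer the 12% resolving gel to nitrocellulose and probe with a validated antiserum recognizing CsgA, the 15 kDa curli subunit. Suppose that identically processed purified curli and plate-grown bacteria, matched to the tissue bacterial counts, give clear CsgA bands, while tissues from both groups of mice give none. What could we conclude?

A CsgA band appears only if curli survives the washes, dissociates into monomers and enters the resolving gel. Loss during boiling is unlikely, because curli is insoluble in hot SDS and should stay in the pellet. Exhaustion of the acid is also unlikely. The 500 µL contains about 12 millimoles of formic acid, far more than 50 mg of tissue could neutralize, and even 50 µL of retained water would leave it above 80%.

Release of monomers is less secure. Formic acid treatment was established for purified fibers and bacterial colonies, where the acid reaches curli easily. A gut pellet also contains cross-linked extracellular matrix, mucus residue and plant fiber from food. Curli formed within that material may be shielded, bound to host components or trapped again as the sample dries. Anything that remains aggregated will stop in the wells or stacking gel. Since only the resolving gel is transferred, that CsgA would be discarded before meeting the antiserum, and a curli-rich sample could look blank.

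The positive controls show that the reagents work and that this number of plate-grown bacteria gives enough signal. Neither contains tissue, so neither measures recovery from it. Matching bacterial counts also does not match curli content, since only a minority of cells in the gut might make fibers. The uninfected mice test for cross-reaction, but say nothing about sensitivity.

The result would therefore show only that no detectable CsgA monomer was recovered, and it would not establish that curli is absent. That limit is firm, although trapping itself is a plausible risk rather than a certainty. Transfer and probe the whole gel, including the wells and stacking layer, looking for retained signal specific to infected mice. Also spike curliated bacteria into uninfected tissue powder before extraction. Losing that signal would demonstrate tissue interference, whereas recovering it would strengthen the negative without excluding scarce or more resistant fibers formed in the gut.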